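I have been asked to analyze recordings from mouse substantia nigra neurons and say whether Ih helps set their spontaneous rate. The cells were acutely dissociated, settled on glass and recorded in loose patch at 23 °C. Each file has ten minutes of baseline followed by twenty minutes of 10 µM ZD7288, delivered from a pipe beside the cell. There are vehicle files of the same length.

These records arise when a pipette picks up one cell's spikes while blocker flows over it, so any drug effect depends on how much current has been blocked by then. Deep in a thick, cool slice, near-complete block by ZD7288 can take 70–90 minutes, probably in part because the drug penetrates tissue slowly. A twenty-minute reading there could make a dependent cell look resistant.

My cells are dissociated, with no tissue between the pipe and the membrane. The ordinary exposure is reasonable, and I will analyze the files as they are.

For each cell, I will divide the rate in the last five minutes of drug by the rate in the last five minutes of baseline. I will report every ratio and call those of 0.20 or less inhibited. The same calculation on the vehicle files will reveal rundown, and the waveforms will help me exclude lost recordings. Slowing beyond that in vehicle will support a role for Ih, though it cannot prove one, because ZD7288 has other targets.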